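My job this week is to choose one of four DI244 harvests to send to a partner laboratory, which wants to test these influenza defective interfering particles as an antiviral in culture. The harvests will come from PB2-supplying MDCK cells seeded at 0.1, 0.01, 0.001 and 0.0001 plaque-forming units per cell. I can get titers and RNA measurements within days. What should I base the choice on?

A quick ranking by titer could have me shipping the 0.0001 harvest, which would count normally despite much less interfering RNA and over tenfold weaker suppression. RNA alone would flatter the 0.1 harvest. I expect 0.01 to do well, though 0.001 may equal it. I will put 125 μL of each, or medium, on a million non-complementing cells and challenge at multiplicity 0.01, low enough to expose differences. After 24 hours I will plaque the released virus on non-complementing cells. Whichever harvest lowers that count most goes in the box.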